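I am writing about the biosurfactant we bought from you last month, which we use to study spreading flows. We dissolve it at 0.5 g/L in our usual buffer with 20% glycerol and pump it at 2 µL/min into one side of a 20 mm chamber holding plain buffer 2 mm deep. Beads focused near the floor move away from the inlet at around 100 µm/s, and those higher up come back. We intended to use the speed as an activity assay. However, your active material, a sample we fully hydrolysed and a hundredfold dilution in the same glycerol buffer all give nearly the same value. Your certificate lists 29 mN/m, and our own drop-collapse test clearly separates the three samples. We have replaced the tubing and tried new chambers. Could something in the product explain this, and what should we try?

The flow is almost certainly driven by the glycerol rather than the product. At 20%, it makes your feed about 5% denser than the chamber buffer, so the feed sinks and spreads along the floor while lighter liquid returns above. All three samples share that density, hence the same speed. Surfactant spreading would instead pull the top surface away from the inlet, and your drop-collapse results indicate that the material is active.

I would try the following, in order:

1. Pump in glycerol buffer with no surfactant. A similar speed confirms the explanation.
2. Match the two liquids, either by omitting the glycerol or by putting 20% in the chamber too, ideally from one batch of buffer. The blank should then barely move.
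3. Deliver the sample at the surface and track floating tracers there. The chamber needs an open air interface for this to work.
4. Measure the initial spreading speed on fresh buffer each time, because accumulated surfactant weakens the gradient. Run a dilution series, since the response may plateau at high concentration.

If some background flow remains, reduce the depth to 1 mm, which suppresses buoyancy much more than surface-driven flow. Should the speeds still prove too variable for an assay, oil displacement diameter or pendant-drop tension against a standard curve would give you a simpler quantitative measure.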